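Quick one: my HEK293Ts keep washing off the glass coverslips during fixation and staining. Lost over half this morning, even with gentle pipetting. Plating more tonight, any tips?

Coat the coverslips with poly-D-lysine tonight, since 293Ts barely grip bare glass. Cover clean coverslips with 0.1 mg/mL for 30 to 60 minutes at room temperature, rinse three times with sterile water (free polymer is toxic) and let them dry in the hood. Poly-L-lysine works too.

Aim for 50 to 70% confluence at fixation, because crowded cells peel off in sheets. In a 24-well plate, try about 100,000 cells per well for tomorrow, or half that if you can give them two days to attach.

Cold or calcium-free PBS also lifts live cells, so skip the initial wash. Add an equal volume of warm 8% PFA straight to the medium for 15 minutes, or gently replace the medium with warm 4%. Afterward, use PBS with calcium and magnesium, pipette down the wall, avoid the vacuum aspirator and never let the cells dry.

Check under the microscope after each step to see where any losses happen. If they still lift, or you already use polylysine, try fibronectin at 10 µg/mL for an hour at 37 °C, and plate a couple of spares.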